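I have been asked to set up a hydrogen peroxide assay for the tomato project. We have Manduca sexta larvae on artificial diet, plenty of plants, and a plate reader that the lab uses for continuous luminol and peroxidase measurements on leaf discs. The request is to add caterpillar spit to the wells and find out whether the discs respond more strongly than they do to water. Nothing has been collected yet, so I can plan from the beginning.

The spit will share a well with the detection chemistry, which worries me. Crude Mythimna loreyi secretions cut luminol output even at 1:500 and can erase the visible burst from rice strips. That knowledge comes from one insect, one plant and a tube instrument, and the inhibitor is unknown. I need to test my own system before trusting a flat trace.

First I will move late-instar larvae onto tomato for at least three days, collect regurgitant, and hold some back as the crude comparison. I will spin the rest at 14,000 × g for 10 minutes at 4°C and write down the supernatant volume.

The main job is dialyzing that supernatant, unheated, with a 3.5 kDa cut-off. I will try a night in a large beaker of cold water, replacing the water several times. I want the contents of the bag, which I will measure and aliquot for the −80°C freezer. Heat or a sterile filter would probably leave a small inhibitor in place, and using less spit would cost me elicitor as well.

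Next comes a plate without discs. Water, crude spit and dialyzed spit go in at working strength, each with and without 2 µM H2O2. At five minutes I will calculate (spiked sample − unspiked sample) / (spiked water − unspiked water). If crude spit scores near one, I can use it directly. If even the dialyzed material scores much lower, I will dialyze further and put my standards in the same preparation.

Then I must confirm activity on rested discs. I will borrow 1:100 from rice as a starting dose, adding (well volume / 100) × (volume after dialysis / volume before). I will record a baseline and follow treated and water wells through one, three and five hours, calibrating against peroxide standards and subtracting the baseline.

Any result with dialyzed spit describes its larger components only. Fatty acid conjugates and short peptides may be gone, so a negative would not show that tomato ignores whole secretions.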